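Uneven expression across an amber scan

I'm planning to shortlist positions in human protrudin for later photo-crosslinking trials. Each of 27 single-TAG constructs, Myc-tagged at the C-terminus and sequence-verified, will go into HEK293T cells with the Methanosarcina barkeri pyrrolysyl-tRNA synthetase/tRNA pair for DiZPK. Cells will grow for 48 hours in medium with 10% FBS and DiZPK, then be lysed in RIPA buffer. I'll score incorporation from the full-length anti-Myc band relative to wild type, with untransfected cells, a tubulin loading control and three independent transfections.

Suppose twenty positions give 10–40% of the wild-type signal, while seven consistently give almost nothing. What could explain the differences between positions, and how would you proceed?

At an amber codon, DiZPK-charged tRNA competes with release factor eRF1. Termination gives a fragment lacking the C-terminal Myc tag, whereas suppression gives tagged, full-length protein. Band intensity therefore reflects both suppression efficiency and the product's survival.

Differences between positions are expected, and 10–40% of wild type is a useful yield. Neighbouring nucleotides, especially those just after TAG, shift the competition with termination. Some positions may also lower mRNA stability, while DiZPK at a buried, membrane-embedded or zinc-binding position may cause misfolding and degradation. With verified sequences and three consistent transfections, the seven failures most likely reflect such local effects, although the blot cannot distinguish them.

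Could the twenty bands be readthrough without DiZPK? Natural amber readthrough is usually around a per cent or less, and this synthetase/tRNA system generally discriminates well against ordinary amino acids. Background would have to be roughly ten to forty times that level to explain your signals, so incorporation is the sensible reading.

I would drop the seven unless one covers an indispensable region, in which case I would try an adjacent residue. From the twenty, choose well-expressed, probably surface-exposed positions spread across the regions of interest, sparing residues essential for binding. Take those into 365 nm crosslinking trials with the usual no-light and no-DiZPK lanes, and prioritise those giving light-dependent bands of higher molecular weight.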